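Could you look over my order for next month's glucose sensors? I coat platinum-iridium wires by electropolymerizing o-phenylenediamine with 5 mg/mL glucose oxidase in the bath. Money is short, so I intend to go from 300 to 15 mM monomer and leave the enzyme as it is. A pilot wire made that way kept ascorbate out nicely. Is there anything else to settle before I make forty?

Your enzyme is captured while the polymer grows, so that dilution could cost over nine-tenths of your glucose signal. Blocking would still look fine, and more enzyme per monomer does not ensure better loading. Keep 300 mM and try 1 mg/mL enzyme, which may cost no sensitivity. If you still want less monomer, reduce it gradually and calibrate glucose on several wires beside 300 mM controls. Pick the lowest ascorbate-to-glucose current ratio at 1 mM each. Findings differ between labs, so run that check before making forty.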